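A fluorescently tagged S-layer homology (SLH) domain can label untreated bacteria yet fail to label the same strains when 10 mM EDTA is present. This happens with the SLH domain of the endolysin LysBT1 on Gram-negative Escherichia coli BL21(DE3) and Gram-positive Geobacillus stearothermophilus. Adding EDTA to every sample to standardize wall access therefore makes you miss such strains. Including untreated cells recovers them.

1. Split every washed, exponential-phase culture into two portions, including Gram-negatives and other expected non-binders.
2. Incubate both portions with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, one without EDTA and one with 10 mM EDTA. Wash twice.
3. Image intact cells at equal exposure. Include the tag alone as a negative control and the native host as a positive control.
4. Score each strain from its pair of results. If only untreated cells label, report EDTA-sensitive binding. If both portions label, either condition detects binding. If only treated cells label, report treatment-dependent binding. If neither labels but the host does, report no detectable binding.

This comparison shows whether EDTA hides binding, but it cannot tell you why or where the ligand sits. EDTA disrupts outer membranes and many S-layers, so one possible explanation is that it strips off ligands such as lipopolysaccharide or S-layer glycans. That isn't established, and attachment could instead need divalent cations that EDTA sequesters, perhaps as nonspecific bridges. You need the untreated sample either way.

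Before calling an unexpected positive specific, repeat the assay with 0.16 µM of a binding-site mutant that fails to label the native host, such as R240A for LysBT1. Loss of labeling supports binding through that site. If labeling persists, report the attachment as possibly nonspecific.

The loss in EDTA is not universal. With the LysBT1 probe, Bacillus cereus stays labeled, labeling of the native host appears to increase, and some species are dark in both conditions. Whether the loss extends to other domains, strains, EDTA concentrations or permeabilizers isn't established.

EDTA remains appropriate when the goal is killing E. coli with LysBT1, where 1 mM helps. Measure killing by viable counts, because labeling does not predict it. Treated cells alone also give the right yes-or-no answer for a probe and strain already known to label in both conditions. When mapping a new binding range, run both conditions, and retest any strain that was dark in an EDTA-only screen without EDTA before calling it a non-binder.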